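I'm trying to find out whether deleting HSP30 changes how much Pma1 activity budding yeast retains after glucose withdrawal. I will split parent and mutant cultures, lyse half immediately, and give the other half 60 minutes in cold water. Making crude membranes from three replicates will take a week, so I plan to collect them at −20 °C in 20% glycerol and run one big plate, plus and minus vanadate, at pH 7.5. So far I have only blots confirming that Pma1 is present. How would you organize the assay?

The week in the freezer threatens the very samples you care about. Glucose withdrawal alone leaves around 20% of Pma1 activity. Expect frozen storage to cut that by half or more, even in glycerol, which can bury it in noise. Other ATPases would still respond to vanadate, so both strains could appear to retain the same activity when you were detecting no pump at all.

1. Process one complete replicate per day, covering both strains, fed and starved, and assay it before you go home. This is the essential change. Take off portions for blots and protein measurements before freezing leftovers.

2. Test every sample in replicate without inhibitor (T), with 400 µM vanadate (V) and with 40 µM oligomycin (O). That day's fed parent provides your positive control.

3. Compute Pma1 as (T − V) − (T − O), which removes the oligomycin-sensitive share of the vanadate response. It is invalid for strains with oligomycin-resistant transporter variants. Compare the strains' starved-to-fed ratios using these corrected rates.

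4. Design around the starved samples, using nmol phosphate = specific activity × mg × minutes. A planning rate of 20 nmol/min/mg with 10 µg for 60 minutes at 30 °C gives only 12 nmol, while fed samples should give several times that. Cover 0–100 nmol with your standards and crowd several below 10.

5. If you must store a batch, try a few wells first. When the corrected rate cannot be told from replicate variation, report it as undetectable and prepare it afresh. A longer reaction would increase the background along with the signal.

The evidence behind these estimates is limited to one lineage and does not separate thaw damage from aging. Colder storage at −80 °C, purer membranes or a buffer near pH 6 might help, but confirm that with fresh and thawed halves of a starved preparation before batching samples.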